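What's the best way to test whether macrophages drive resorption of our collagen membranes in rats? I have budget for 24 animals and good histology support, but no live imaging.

I'd deplete macrophages with clodronate liposomes and measure how much membrane survives. Randomise the rats to clodronate or PBS liposomes, with six per group at each of two times, such as one and three weeks for a membrane that isn't crosslinked. Choose the later time so that controls have lost about half their membrane.

A usual starting dose is 1 mL per 100 g of the 5 mg/mL suspension intravenously, two days before implantation, followed by half doses every four to five days. Agree this with your vet and price it first, because rats need a lot. Local injection is cheaper and suits longer studies, but depletes unevenly and disturbs the site.

If the model allows, implant two membranes per rat, and keep unimplanted pieces as your baseline. Measure residual thickness and area blind at three section levels, averaging per animal. Biotin labelling beforehand helps distinguish implant from new host collagen.

Stain for CD68 at both times to confirm depletion at the membrane itself, since clodronate can clear blood monocytes yet spare implant macrophages. Count giant cells and check neutrophils too. More surviving membrane with fewer macrophages supports your hypothesis. Unchanged resorption leaves it unresolved, because the remaining macrophages may be enough. Before crediting other cells, you'd need a follow-up that blocks the suspected mechanism, here probably collagenases, and identifies which cells supply them. If resorption normally takes months, use all 24 rats at one later endpoint with local dosing.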